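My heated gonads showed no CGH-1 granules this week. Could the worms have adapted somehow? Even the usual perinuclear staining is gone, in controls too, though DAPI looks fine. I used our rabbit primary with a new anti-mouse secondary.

The secondary is almost certainly the problem, because anti-mouse won't detect your rabbit primary. That explains losing the normal perinuclear signal in controls too, so there's no reason to suspect adaptation.

Use an anti-rabbit secondary at your usual dilution, typically 1:500 for one to two hours at room temperature. You may be able to rescue this week's slides, as the primary is probably still bound. Soak the coverslips off gently in PBS with 0.1% Tween, wash, reblock and add the correct secondary.

Try one control slide first and look for the perinuclear staining to return. If it's weak, reapply the primary overnight at 4°C and repeat the secondary, or stain fresh gonads.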